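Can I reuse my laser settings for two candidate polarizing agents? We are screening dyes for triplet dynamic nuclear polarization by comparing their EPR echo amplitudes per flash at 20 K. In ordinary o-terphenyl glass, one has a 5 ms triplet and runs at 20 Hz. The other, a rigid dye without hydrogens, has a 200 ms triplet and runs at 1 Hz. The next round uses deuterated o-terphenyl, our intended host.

You can probably keep 20 Hz for the first dye, but slow down for the second and determine its lifetime again.

The host adds its own term to the triplet decay rate, whether or not the dye contains hydrogen. Suppose deuteration takes away around 1 s⁻¹. Your fast dye, decaying at 200 s⁻¹, will barely notice. Your slow dye, at 5 s⁻¹, will last appreciably longer. More of it will still be excited at the following flash, which can bias your comparison.

As a first guess, stretch 200 ms to 260–280 ms. The fraction surviving is exp[−1/(fτ)], so 0.75 Hz would hold it below 1%. That stretch has little evidence behind it and is not established for your host.

To get the real figure, drop to 0.4 Hz and scan the echo over 2 s after the flash. Take the lifetime from the late absorptive decay, provided the spin polarization relaxes much earlier. Adjust the rate accordingly, and accept it once halving it alters neither the amplitude per flash nor the fitted decay.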